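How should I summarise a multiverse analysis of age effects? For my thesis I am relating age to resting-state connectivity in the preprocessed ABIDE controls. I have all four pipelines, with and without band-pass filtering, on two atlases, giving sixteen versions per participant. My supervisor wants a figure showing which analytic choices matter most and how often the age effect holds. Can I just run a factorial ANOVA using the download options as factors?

First find out whether you really have sixteen different versions. In ABIDE, NIAK's "filtered" regional series are copies of its unfiltered series, although CCS, C-PAC and DPARSF were band-passed as stated. Taking the options at face value counts some results twice, understates filtering and manufactures a pipeline-by-filter interaction. This concerns the released files and need not apply to NIAK elsewhere, so verify your download.

For every participant, pipeline and atlas, evaluate `max(abs(filt - nofilt))`. Wherever it is zero, the switch did nothing. To learn which state those files are in, plot their spectra with a sampling frequency of 1/TR, using each site's repetition time. A 0.01–0.1 Hz filter leaves little power well above 0.1 Hz. The low end is a poor guide because detrending also depletes it.

Now repair the design by making your own filtered versions, applying the same filter to all four pipelines' unfiltered series. Convert correlations to arctanh(r), and calculate within-person pipeline differences for each network using first the supplied and then the rebuilt versions. The change estimates how much came from unequal filtering.

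For the figure, fit each edge with `z ~ pipeline * filter * atlas + (1 | site/subject)`. Fit the supplied data with and without NIAK to see the duplicates' influence, but use the rebuilt data for your main ranking and your tally of age effects.

Do not expect matching to make everything agree. As a rough guide from limited evidence, filtering shifts z by several hundredths, so it is unlikely to account for a large gap. Also compute within-network minus between-network mean correlation separately for each atlas. If a pipeline sits near zero, examine its region order and alignment before interpreting its age effects.

In the thesis, lead with the mismatch and its measured contribution. Motion regression, scrubbing, slice timing, smoothing and registration remain hypotheses for the rest until you change them one by one.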